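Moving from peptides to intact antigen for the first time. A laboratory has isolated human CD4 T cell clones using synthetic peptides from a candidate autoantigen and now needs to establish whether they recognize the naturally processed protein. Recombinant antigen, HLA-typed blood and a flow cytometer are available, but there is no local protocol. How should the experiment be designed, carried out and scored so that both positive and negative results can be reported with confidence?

Feed the protein to HLA-matched antigen-presenting cells and measure clone activation alongside peptide controls. Autologous cells are ideal. Otherwise, establish each clone's restriction and choose donors sharing that allele, checking for alloreactivity. Monocyte-derived dendritic cells are a sensitive starting point: culture CD14 cells for five to six days in about 50 ng/mL GM-CSF and 20 ng/mL IL-4. Fresh monocytes are quicker and often adequate, but give less persuasive negatives.

Plate 20,000 immature dendritic cells per round-bottom well in medium with human serum. Add protein at 1, 3, 10 and 30 µg/mL for four to six hours, mature overnight with 100 ng/mL LPS, and wash. Add 50,000 T cells, rested 12 to 14 days since restimulation and kept in little IL-2 for the last two. After 20 to 24 hours, measure CD137 on live CD3-positive, CD4-positive singlets. Save supernatants for cytokine confirmation.

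Run triplicates with unloaded presenting cells, an irrelevant protein produced in the same system, a peptide titration, T cells alone and a polyclonal stimulus. If possible, include a clone known to recognize a processed protein, which demonstrates that the presenting cells are competent.

Define a positive beforehand. A reasonable rule is a dose-dependent response at least three times the irrelevant protein control and five percentage points above it, reproduced in two experiments, preferably with different donors. Report raw percentages and the background-subtracted response relative to peptide.

Confirm positives with class II blocking antibody and its isotype at 10 to 20 µg/mL. To exclude contaminating peptide fragments, lightly fix presenting cells before loading: they should still present peptide but fail with protein, whereas cells fixed after loading should present both.

If the dendritic cells express your autoantigen, run blockade and isotype on unloaded wells too. They may already display the epitope, so a genuine clone could fail the threefold rule. Keep any clone with a high, blockable baseline and retest it on monocytes or PBMCs, which may be quieter. Blockade shows only HLA dependence, so knock down the protein before claiming an endogenous source.

A negative is convincing only when the unloaded baseline is low, the clone responds to low peptide concentrations, the processing control works, and the protein is intact and contains the epitope. Compare doses in molar terms, since 10 µg/mL of a 50 kDa protein is only 0.2 µM. Report it as no recognition under the conditions tested, because tissue-derived antigen may be modified or processed differently.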